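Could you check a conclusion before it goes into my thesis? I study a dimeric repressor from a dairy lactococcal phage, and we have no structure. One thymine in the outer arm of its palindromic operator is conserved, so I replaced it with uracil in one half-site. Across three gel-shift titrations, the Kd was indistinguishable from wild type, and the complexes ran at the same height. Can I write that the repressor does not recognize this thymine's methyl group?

An unchanged Kd can arise because the methyl is unimportant, or because the complex rearranges without it and recovers the lost energy elsewhere. Equal band heights cannot exclude local distortion, so for now write that contact is unresolved.

Order duplexes of about 60 base pairs with T:A, U:A, C:G and 5-methyl-C:G at that position, leaving the other half-site intact. Measure all four affinities in replicate. Compare RT ln[Kd(C)/Kd(5-methyl-C)] with RT ln[Kd(U)/Kd(T)], using RT = 0.59 kcal/mol at 25 °C.

Then end-label one strand and footprint the T, U and methylcytosine duplexes with DNase I, both free and saturated. Read the free lanes first, since only differences that emerge with protein indicate an altered complex.

If cytosine weakens binding and methylation restores it with a normal footprint, methyl recognition is supported, though physical contact is unproven. An altered uracil footprint means your Kd describes a different complex. If neither methyl matters, binding stays specific and the footprints match, an important contact is unlikely. Compensation is inferred from very limited evidence, so let these controls decide.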